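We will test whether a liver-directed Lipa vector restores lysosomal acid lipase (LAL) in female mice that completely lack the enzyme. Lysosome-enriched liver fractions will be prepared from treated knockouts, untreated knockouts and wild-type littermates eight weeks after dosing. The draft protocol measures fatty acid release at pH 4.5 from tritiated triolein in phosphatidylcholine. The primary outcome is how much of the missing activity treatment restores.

The substrate will be amended to include phosphatidylinositol. With phosphatidylcholine alone, untreated knockouts can hydrolyse triglyceride almost as fast as wild type, leaving little deficit for treatment to correct. Negatively charged phospholipid exposes the deficit by favouring LAL over another acid lipase activity.

All groups will therefore be assayed on 300 µM triolein emulsified with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar). Any secondary analysis of other lipases on phosphatidylcholine alone will pair vehicle with 20 µM Lalistat 2, since LAL still contributes in wild type. Restoration will be calculated from the mixed-emulsion rates as (treated − untreated)/(wild type − untreated).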